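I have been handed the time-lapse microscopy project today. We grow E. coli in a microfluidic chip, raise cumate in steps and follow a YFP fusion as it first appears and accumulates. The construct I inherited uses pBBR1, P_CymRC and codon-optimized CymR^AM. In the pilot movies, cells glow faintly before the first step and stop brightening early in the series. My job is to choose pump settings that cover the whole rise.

A quick recalibration would mistake real expression for background and leave me with cells that start partly on. My repressor's S110G and A171V substitutions increase leak and shorten the graded range on pBBR1, whichever instrument watches. No pump setting fixes that baseline. I will put back both Ser110 and Ala171, preserving P_CymRC and the optimized coding sequence elsewhere. That should shut off better than either the evolved or canonical circuit. Since repressor abundance could change the ranking, I will image and blot all three uninduced before choosing my cumate steps.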